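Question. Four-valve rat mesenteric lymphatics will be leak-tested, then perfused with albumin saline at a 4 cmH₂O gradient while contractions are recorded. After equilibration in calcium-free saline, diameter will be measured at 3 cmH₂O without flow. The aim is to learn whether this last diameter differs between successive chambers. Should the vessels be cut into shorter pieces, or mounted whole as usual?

Model answer. Pressure loss through damaged walls is the obvious concern, but the leak test covers it.

Less obviously, one set stimulus is being applied, and a responsive tissue shows nothing if its threshold lies higher. Certain embryonic neurons thus seem indifferent to a guidance protein at a dose that repels their neighbours. These long vessels will likewise seldom be inhibited by flow, probably because shear is too low. A study of that inhibition would need two-valve pieces or 1 mM luminal L-arginine.

A missed response misleads only if the conclusion rests on it, however. Calcium removal relaxes the muscle whether or not flow slowed it earlier, so the final diameter reflects the passive wall. Mount the vessels whole, in ordinary saline, which keeps neighbouring chambers together at one pressure. Let them relax fully, and compare the chambers within each vessel.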